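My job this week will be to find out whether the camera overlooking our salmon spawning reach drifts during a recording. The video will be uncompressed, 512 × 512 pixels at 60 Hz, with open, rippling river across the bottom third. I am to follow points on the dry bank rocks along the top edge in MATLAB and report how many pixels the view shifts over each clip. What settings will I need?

River footage makes me think of the large false jumps that KLT tracking produces on water without distinct objects, where a 0.25-pixel forward-backward cutoff also discards most tracks. For points on the water, I would accept slower runs with a 129 × 129 window and one pyramid level, and take 8 pixels as a serviceable cutoff.

But all my points sit on solid rocks far from the river, so errors on the water cannot reach my drift estimate. I'll keep the ordinary 31 × 31 window, three levels and 0.25 pixels.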